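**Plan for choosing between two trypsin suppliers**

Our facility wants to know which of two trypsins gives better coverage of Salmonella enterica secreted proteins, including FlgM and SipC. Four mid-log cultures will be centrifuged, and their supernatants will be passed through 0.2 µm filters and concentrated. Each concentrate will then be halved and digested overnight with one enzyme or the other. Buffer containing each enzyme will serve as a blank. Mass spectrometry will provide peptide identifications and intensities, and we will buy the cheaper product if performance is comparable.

We will use an ordinary paired comparison with blank correction.

Secreted proteins need special interpretation when trypsin is applied to living cells to identify their surface proteins. In Salmonella enterica treated that way, FlgM and Sip proteins appear, depending on strain, in the treated sample while going undetected in a digested no-trypsin control. The reason has not been settled, and subtraction there does not establish location.

Here the cells are removed before either enzyme is added, so trypsin cannot provoke export or detach anything from them. Both halves also share all their handling up to digestion, so any earlier loss of intact protein affects them equally. Differences between the halves can therefore be read as differences in digestion, within ordinary measurement error.

1. We will measure the protein in each concentrate and give both halves the same buffer, reduction and alkylation treatment.
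2. We will add each trypsin at 1 part enzyme to 50 parts protein by mass and digest for the same time at 37°C.
3. We will clean up all digests identically and inject equal volumes in random order, with washes between runs.
4. We will search all spectra against one database containing the strain's proteins, trypsin and common contaminants, allowing two missed cleavages and using a 1% false discovery rate.
5. We will remove trypsin fragments and the contaminants identified in the blanks.
6. For each digest, we will count distinct peptides from annotated secreted proteins and calculate sequence coverage for FlgM and SipC. We will also record the fraction of peptides with missed cleavages.
7. We will calculate the difference between enzymes within each culture and report the mean with its confidence interval, treating the cultures as the replicates.

We will order the cheaper enzyme if its mean secreted-peptide count is at least 90% of the other's, and otherwise order the dearer one.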